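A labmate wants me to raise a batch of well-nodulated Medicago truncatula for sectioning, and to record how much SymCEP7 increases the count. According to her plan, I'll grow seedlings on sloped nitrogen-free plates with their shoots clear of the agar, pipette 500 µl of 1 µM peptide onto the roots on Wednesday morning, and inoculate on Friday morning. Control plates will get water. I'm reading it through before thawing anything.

Is 1 µM the right strength? It depends on where the liquid goes. That concentration reduces nodule number in plate-grown Medicago when it is placed on the cotyledon petioles, and for that route I would dilute to somewhere between 10 pM and 10 nM.

Her plan puts it on the roots, where 1 µM increases nodule number. Diluting would defeat the purpose, since roots given 10 nM or less show no detectable increase. Wednesday morning to Friday morning also provides the usual root pretreatment of about 48 hours. Nothing needs changing.

I'll make up enough sterile 1 µM solution for the treated plates and give the controls an equal volume of water at the same sitting. On Friday both sets get the same Sinorhizobium meliloti suspension, and then they go back to 23°C with 16-hour days. Fourteen days after that, I'll count nodules on each plant, report the difference from the controls and hand the roots over for sectioning.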